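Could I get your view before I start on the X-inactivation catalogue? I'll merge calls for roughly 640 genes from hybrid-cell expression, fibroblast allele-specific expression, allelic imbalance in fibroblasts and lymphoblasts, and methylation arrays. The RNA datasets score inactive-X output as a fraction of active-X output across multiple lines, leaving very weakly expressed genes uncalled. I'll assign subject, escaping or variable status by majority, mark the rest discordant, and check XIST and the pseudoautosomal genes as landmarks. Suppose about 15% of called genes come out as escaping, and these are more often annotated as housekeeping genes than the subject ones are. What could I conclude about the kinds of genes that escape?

My first thought is detectability. Housekeeping genes tend to be well expressed, so could a trickle from the inactive X simply be easier to see in them? That would matter if escape meant any detectable signal, or if faint genes defaulted to subject. But you score output relative to the active X and leave very weak genes uncalled, so abundance alone shouldn't earn an escape call. Methylation adds evidence that doesn't depend on transcript counts. Your called set will lean towards broadly expressed genes, but the escaping and subject groups both pass through that filter.

Then there are the numbers. You would have roughly 95 escaping genes against several hundred subject ones, enough to see a moderate difference. It would also make biological sense, since escapees include broadly expressed regulators with Y partners, such as DDX3X and KDM6A.

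So, provided the landmarks behave and the difference exceeds sampling error, you could conclude that, among genes assessable in these cells, those that escape are more often housekeeping genes. Report it with an odds ratio and confidence interval.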